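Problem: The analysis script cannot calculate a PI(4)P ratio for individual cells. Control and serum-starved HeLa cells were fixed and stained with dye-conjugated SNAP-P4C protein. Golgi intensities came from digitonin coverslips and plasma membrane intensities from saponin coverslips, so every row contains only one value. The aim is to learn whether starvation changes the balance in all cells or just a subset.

Solution: Take both values from saponin-treated cells. Dividing samples by detergent is necessary for anti-PI(4)P antibodies, but recombinant P4C reveals the Golgi, endosomes and plasma membrane at once. Use prewarmed 4% paraformaldehyde with 0.2% glutaraldehyde, quench, and incubate on ice for 45–60 minutes in 0.5% saponin, 5% BSA and 500 nM probe. Wash cold and post-fix. If your saponin coverslips were prepared this way, they may already hold both measurements. The evidence is chiefly visual, so verify the perinuclear signal against a Golgi marker.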